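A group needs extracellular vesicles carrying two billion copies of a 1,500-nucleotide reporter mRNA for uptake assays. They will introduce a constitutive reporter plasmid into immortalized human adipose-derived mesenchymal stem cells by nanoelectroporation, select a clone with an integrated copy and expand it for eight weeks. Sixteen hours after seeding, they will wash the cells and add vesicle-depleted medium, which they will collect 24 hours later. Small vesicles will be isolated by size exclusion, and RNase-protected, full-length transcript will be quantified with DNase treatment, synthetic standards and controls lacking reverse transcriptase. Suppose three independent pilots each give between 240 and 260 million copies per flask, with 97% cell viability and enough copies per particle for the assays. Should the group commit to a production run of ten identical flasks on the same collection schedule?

Ten flasks at the lowest pilot yield would give 2.4 billion copies, and at the average about 2.5 billion. The group could therefore lose roughly a sixth of the lower figure, or one entire flask, and still meet the target. With three independent pilots agreeing within about 4% of their midpoint, ordinary variation is unlikely to use up that margin.

Do I believe the copies are the right material? DNase treatment and the controls lacking reverse transcriptase address reporter DNA. RNase protection argues against naked transcript, and measuring full-length RNA matters because vesicles often carry fragments. Size exclusion removes most soluble protein complexes, while 97% viability makes a large contribution from dying cells unlikely. Long mRNAs are usually loaded sparsely into small vesicles, so a sufficient total could come with an unusable number of particles, but the pilots have already shown adequate copies per particle.

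The timing would concern me if production depended on the burst of transcript and vesicle release that can follow nanoelectroporation. That response fades over hours to days, however, and these cells have been expanding for eight weeks. Their message comes from an integrated, constitutive gene and, with a lifetime of hours, will long since have settled to a steady level. I see no early peak for the wash at sixteen hours to discard. In any case, the yields were measured after that same wash, so whatever it removes is already accounted for. Silencing could reduce expression eventually, but the few extra doublings needed for ten flasks give it little opportunity.

That leaves the handling of ten times as much medium, since pooling it onto one small column could change recovery and purity. Keeping the load per column the same as in the pilots avoids this. On that basis I would commit to the ten flasks on the existing schedule, and I would be surprised if they delivered fewer than two billion copies.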